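Ten minutes into an assay, the refolded enzyme GAPDH can still be gathering speed. Its subunits work only once assembled, and a helper protein that keeps binding them delays their meeting. The opening rate therefore understates how much enzyme has recovered.

Similarly, mutant cells sensitive to the drug illudin S copy their DNA almost normally just after treatment. They slow down hours later, probably because the drug needs activating. In both cases, a prompt measurement misses something still on its way.

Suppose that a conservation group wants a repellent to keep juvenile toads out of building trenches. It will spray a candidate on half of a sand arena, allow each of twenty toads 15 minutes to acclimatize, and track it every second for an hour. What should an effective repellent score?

Here too, the opening moments stand in for the eventual outcome, so delay will resemble failure. As subunits must assemble, toads must explore and settle, and some never move in the first hour. A useful repellent could score about 50% and be discarded.

That happens with some pesticides, which toads appear to ignore for an hour but clearly avoid over a day. Whether this candidate behaves that way needs testing, but a short null result is inconclusive, and its confidence interval sets no limit on later avoidance. The group should record for 24 hours, using infrared at night. One position every 15 minutes will do, because length of observation matters far more than frame rate.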